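An immunologist would take it for granted that tissue should be separated into cells before they are stimulated. With the dura, the outer covering of the mouse brain, that order reportedly leaves fewer cells alive than the reverse, possibly because digestion leaves them too stressed to cope.

Cell biologists have a similar habit of withdrawing serum to reduce background signalling. This can also deplete a growth factor that the cells make themselves, which probably explains why their self-stimulation disappears. In each case, a step taken for convenience alters the subject.

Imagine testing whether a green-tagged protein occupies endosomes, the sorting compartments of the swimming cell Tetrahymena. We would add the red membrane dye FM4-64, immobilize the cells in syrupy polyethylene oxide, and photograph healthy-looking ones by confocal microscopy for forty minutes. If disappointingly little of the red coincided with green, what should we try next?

The convenience this time is keeping a swimmer still, and like digestion or starvation, it gives the cell something to respond to. If that response put dye into structures without the protein, overlap would fall and we might dismiss a real endosomal resident. Photographing for longer would then make matters worse.

Mounted Tetrahymena are known to develop what look like multivesicular phagosomes, large sacs containing smaller ones, which accumulate FM4-64. They may reflect stress, and become commoner with time under the coverslip, especially in polyethylene oxide. So repeat the experiment with frequent fresh slides and a rejection rule decided beforehand. Overlap should improve if the sacs were responsible. Hide the green channel so that hope cannot steer the selection, focus through each cell in red, and photograph and measure only those with few sacs or none.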